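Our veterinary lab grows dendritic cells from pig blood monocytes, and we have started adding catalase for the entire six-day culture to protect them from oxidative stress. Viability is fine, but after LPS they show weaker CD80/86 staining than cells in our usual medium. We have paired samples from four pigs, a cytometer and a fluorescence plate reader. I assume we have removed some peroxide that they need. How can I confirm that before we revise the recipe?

First find out which way oxidants moved inside the cells. Your explanation assumes that production stayed constant for six days. In human monocyte-derived dendritic cells, prolonged catalase can lower medium peroxide yet lift the intracellular signal by roughly half, apparently because production increases. That rests on little evidence, and pig cells may differ, so plan for either direction.

1. Confirm scavenging on your plate reader by assaying supernatants with Amplex UltraRed and peroxidase.
2. Run CellROX on cells from the same cultures, on day one and at harvest. Using medians, calculate (catalase stained − catalase unstained)/(control stained − control unstained) for every pig. A value above one alongside lower medium peroxide means that the enzyme worked and the internal signal rose.
3. Give most of your cells to the deciding experiment. Set up six conditions by supplementing each medium with vehicle, DPI to inhibit NADPH oxidases, or MitoQ as a mitochondrial antioxidant. Take 10 µM DPI and 20 nM MitoQ as starting points, and titrate for reduced fluorescence with intact viability. Recovery of CD80/86 in catalase medium points to too much intracellular oxidant. A matching defect in ordinary medium, or a worse one with catalase, points to too little.
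4. Check whether LDL uptake has increased, since it can feed back on oxidants. If so, block it and repeat the CellROX and marker stains. Use LRP1 or LDL receptor antibodies that recognise the pig proteins, titrated in both media, because 10–15 µg/mL can lower CD80/86 in human control cells.
5. Establish specificity with glutathione peroxidase, which may act more weakly. Also run inactivated catalase and test your stock for endotoxin.

Even a clean rescue will leave the molecule and its origin unknown, because CellROX responds to several oxidants and DPI also affects mitochondrial flavoproteins. Until you have these readings, avoid describing the supplement as protective.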